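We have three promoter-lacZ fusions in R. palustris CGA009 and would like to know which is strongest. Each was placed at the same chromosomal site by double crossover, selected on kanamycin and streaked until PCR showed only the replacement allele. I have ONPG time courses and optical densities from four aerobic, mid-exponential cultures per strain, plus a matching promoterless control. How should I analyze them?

Use ordinary Miller units. Kanamycin becomes a concern in CGA009 when it must maintain a replicating plasmid, which can fall below one copy per chromosome, making gentamicin the better default there. Your fusions are chromosomal and fully segregated, so every cell inherits one and your marker is fine.

Within the linear range, calculate 1000 × (A420 − 1.75 × A550) / (minutes × culture volume in mL × OD600). Subtract the promoterless control, then compare promoters by one-way ANOVA with Tukey intervals, treating each culture as one replicate.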